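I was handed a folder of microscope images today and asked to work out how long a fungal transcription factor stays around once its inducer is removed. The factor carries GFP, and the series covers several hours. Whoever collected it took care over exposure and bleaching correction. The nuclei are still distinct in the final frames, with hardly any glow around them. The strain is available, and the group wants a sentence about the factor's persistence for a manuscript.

These pictures arise from mature GFP, whether or not the factor is still attached. Proteases could have destroyed the factor and spared its tag. I would like to trust the dark cytoplasm, but released GFP appears to stay nuclear in some fungal cells. That evidence is limited, so I will image a GFP-only strain too.

What I most need is an anti-GFP Western blot matched to the images. I will repeat the experiment, freeze biomass at every imaging time and extract it cold with protease inhibitors. I will load about 20 µg per lane and keep the 27 kDa region. Untagged, lightly loaded GFP-only and stable-fusion controls will help me recognize background, free tag and extraction damage.

Then I will divide each unsaturated full-length band by all the GFP-specific signal in its lane. If that stays high, I can use the images. Otherwise I will use the loading-normalized full-length band, with nuclear fractions for any nuclear claim.

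Today I can only write that fluorescence persisted, while intact factor is undetermined and may have fallen.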